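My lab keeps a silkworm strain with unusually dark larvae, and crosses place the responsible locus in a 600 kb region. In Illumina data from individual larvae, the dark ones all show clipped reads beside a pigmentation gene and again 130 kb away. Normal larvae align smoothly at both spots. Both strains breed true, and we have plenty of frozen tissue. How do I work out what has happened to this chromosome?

Most people would first pair the two spots and call a 130 kb rearrangement. That can misplace and inflate the event. Extra DNA in the dark strain may contain a repeat, drawing its reads onto an unchanged copy elsewhere, where they all clip at the repeat's edge.

Collect every cluster in the region, noting where mates and split pieces land, and search both parts of the reads against the genome. Shared repeats or unmatched tails are warning signs.

Then read through each spot independently, using long-range PCR and nanopore sequencing on both true-breeding strains. Avoid hybrids, whose shorter allele may dominate. Use cleanly mapping primer sites and allow for much larger products than predicted. A spot matching the reference in dark larvae is probably innocent.

Correct the new allele with your Illumina reads, patch it into the reference, fix any junction clipping, and realign. Both clusters should go. If one stays, suspect your assembly or another variant.

Score larvae by coverage and junction reads, check that this accounts for the linkage, and compare wild silkmoths before calling anything an insertion.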